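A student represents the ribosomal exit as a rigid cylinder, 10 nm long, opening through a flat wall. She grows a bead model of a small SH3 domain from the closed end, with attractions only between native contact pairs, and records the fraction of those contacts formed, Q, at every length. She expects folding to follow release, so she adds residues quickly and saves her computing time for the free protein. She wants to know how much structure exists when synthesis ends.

**1. Is her Q a safe lower bound?**

No. Quick addition leaves less time for folding, but the chain must also diffuse down the cylinder to make room. Residues that arrive too soon apparently pile up, forming extra contacts. Q can therefore be too high, even for a protein that folds after release.

**2. How should she choose the addition interval?**

She should time how long released chains take to escape and, as a rough guide, distrust intervals far shorter. The deciding test is to run her interval and one ten times longer, with 30 to 50 independent trajectories each, and compare mean Q and its uncertainty at every length. If they disagree, she slows down and repeats, keeping the shortest interval that matches its slower partner.

**3. Would higher Q at the faster rate prove crowding?**

It would not, because that explanation is inferred from limited evidence. She should check whether the cylinder holds more residues at equal length, whether pausing growth removes the excess contacts, and whether the excess vanishes without the walls.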